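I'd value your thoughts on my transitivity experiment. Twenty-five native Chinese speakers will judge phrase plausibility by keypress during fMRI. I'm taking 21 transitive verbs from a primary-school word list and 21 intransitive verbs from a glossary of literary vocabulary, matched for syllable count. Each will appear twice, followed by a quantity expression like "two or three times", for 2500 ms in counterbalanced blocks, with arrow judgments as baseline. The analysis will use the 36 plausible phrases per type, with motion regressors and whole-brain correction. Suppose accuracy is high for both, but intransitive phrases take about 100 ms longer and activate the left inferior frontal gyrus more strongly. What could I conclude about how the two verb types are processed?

The detail that concerns me most is where the verbs come from. Primary-school words tend to be common, learned early and concrete, whereas literary words tend to be rarer, learned later and written with less familiar characters. In your design, those differences run alongside transitivity, and matching syllable count does not remove them. Less familiar words take longer to recognise and recruit the left inferior frontal gyrus more strongly. As a rough estimate, a vocabulary contrast this wide could cost several tens of milliseconds to over 100 ms, enough to explain your whole effect. High accuracy only shows that people eventually understood the words, and the arrow baseline subtracts none of that lexical effort.

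The same selection could also affect how the phrases sound. A literary verb followed by an everyday expression like "two or three times" may be acceptable but stilted, making the judgment harder. I would expect this to be secondary to familiarity, but it pushes in the same direction. Showing each verb twice may reduce the familiarity gap, though it is unlikely to eliminate it.

You could conclude that these literary intransitive phrases are harder to process than these elementary transitive ones, but you could not attribute the difference to transitivity. Word frequency and familiarity are the likeliest explanation. Before scanning, I would draw both sets from one source, match them on corpus frequency, age of acquisition, concreteness and stroke count, and have separate speakers rate the phrases for naturalness. If you already have the data, check whether the sets overlap enough in frequency for a matched comparison of reaction times. Covariates cannot separate the explanations if there is little overlap, and the blocked design limits reanalysis of individual items in the imaging, so a claim about verb type would probably require new stimuli.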